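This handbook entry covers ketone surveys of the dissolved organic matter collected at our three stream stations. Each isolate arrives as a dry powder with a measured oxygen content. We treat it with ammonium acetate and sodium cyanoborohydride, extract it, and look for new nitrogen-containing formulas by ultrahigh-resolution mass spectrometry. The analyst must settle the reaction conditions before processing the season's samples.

1. Calculate oxygen millimoles as milligrams × oxygen mass fraction / 16, so that doses are comparable.
2. Run 2/0.4, 10/2 and 50/10 ammonium/hydride equivalents for 48 hours beside reagent-free controls. A fivefold overdose can halve labeling and resemble an underdose.
3. Keep the dose where nitrogen-containing signal and extracted nitrogen both peak. Check each material, because evidence for the optimum is limited.
4. For greater conversion, extend to 168 hours at that dose and accept lower carbon recovery. Extra reagent can make matters worse.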